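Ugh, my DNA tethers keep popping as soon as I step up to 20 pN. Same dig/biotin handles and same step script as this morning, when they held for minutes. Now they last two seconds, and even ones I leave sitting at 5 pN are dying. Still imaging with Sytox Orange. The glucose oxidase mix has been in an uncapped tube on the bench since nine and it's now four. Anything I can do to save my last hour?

Your scavenger is very likely spent, so make it fresh. In open air, glucose oxidase consumes the glucose and acidifies the mix, leaving excited Sytox free to break DNA even at 5 pN.

- Take fresh buffer and add about 0.5% glucose, 0.04 mg/mL catalase and 0.2 mg/mL glucose oxidase from stocks, oxidase last. Cap it in a nearly full tube, with 1 to 2 mM Trolox if you have it dissolved.
- Flush with at least five chamber volumes, plus the tubing volume, and use new tethers, since the illuminated ones are already nicked.
- Turn the excitation down, shutter between frames and keep Sytox around 10 to 50 nM.

Before restarting the script, hold a new tether at 20 pN for 30 seconds with the excitation off, then turn it on. If it survives both, go collect data. If it dies only in the light, cut the power and dye further. If several die in the dark, suspect the anti-dig attachment and switch to fresh beads and DNA, or a new chamber for surface tethers.

If you have no fresh enzyme, use plain buffer without Sytox and record force data only, or keep the dye and take a snapshot at the end of each run. Tomorrow, keep the enzymes on ice, apart from the glucose, and mix hourly.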